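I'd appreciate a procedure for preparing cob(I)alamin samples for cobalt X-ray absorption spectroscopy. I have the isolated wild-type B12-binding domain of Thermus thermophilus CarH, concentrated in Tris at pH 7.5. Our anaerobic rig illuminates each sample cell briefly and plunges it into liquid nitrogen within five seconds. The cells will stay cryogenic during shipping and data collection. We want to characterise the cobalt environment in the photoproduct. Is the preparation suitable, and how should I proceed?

Your preparation is suitable. The time to worry about Tris is when this domain must hold Co(I) in anaerobic solution for many minutes or longer. It decays to Co(II) faster there than in phosphate, and wild-type conversion finishes in about an hour at room temperature. Your samples will be frozen within five seconds, when very little has decayed, so exchanging the buffer would gain you practically nothing.

1. Handle the stock in darkness or under dim red light. Take an absorbance spectrum of a diluted aliquot to confirm that it is still in the dark state.

2. Make the protein and its Tris buffer anaerobic, along with any cryoprotectant your beamline normally requires. Allow the cells and pipette tips to lose their oxygen in the chamber beforehand. Oxygen destroys Co(I) within milliseconds, so rapid freezing cannot compensate for air exposure.

3. Use a spare portion to set the light dose, with the same concentration and optical thickness as the real samples where possible. Look immediately for the Co(I) band at 388 nm. Concentrated protein absorbs strongly, so make sure that light reaches the whole sample.

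4. Fill the cells without bubbles. Freeze one without illumination as the dark reference.

5. Illuminate and plunge the others one at a time, logging the delay for each. Prepare duplicates in case a window cracks.

6. Store and ship them at liquid-nitrogen temperature, and mount them without thawing.

7. At the beamline, compare successive scans for radiation-induced changes and move to a fresh spot when needed. Compare the averaged photoproduct spectrum with your dark reference.

Include the buffer concentration, pH, illumination temperature and freezing delay in your methods. Go ahead with the Tris stock you already have.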